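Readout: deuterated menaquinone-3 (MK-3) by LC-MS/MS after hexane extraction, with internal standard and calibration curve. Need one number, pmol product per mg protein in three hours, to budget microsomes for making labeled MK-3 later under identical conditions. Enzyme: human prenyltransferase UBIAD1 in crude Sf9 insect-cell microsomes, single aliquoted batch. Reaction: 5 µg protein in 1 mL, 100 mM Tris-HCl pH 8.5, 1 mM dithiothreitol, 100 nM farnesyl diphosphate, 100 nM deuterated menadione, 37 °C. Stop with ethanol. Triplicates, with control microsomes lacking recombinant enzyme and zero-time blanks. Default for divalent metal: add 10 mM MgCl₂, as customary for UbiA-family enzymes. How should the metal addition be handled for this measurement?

Let's start with what's in the tube. Each substrate amounts to 100 pmol, so 5 µg of protein can give at most 20,000 pmol per mg. Even 1% conversion is about 0.4 ng of MK-3, which should be within reach of LC-MS/MS.

Magnesium is there to help UBIAD1 bind and ionize the diphosphate, but everything else in those crude microsomes sees it too. It could stimulate phosphatases that consume farnesyl diphosphate, and at 100 nM there is little to spare. It could also support carried-over prenyl synthases, although lengthening the chain would need isopentenyl diphosphate, which you aren't adding. So 10 mM might not give the highest yield. Omitting it isn't clearly better, though, since you would be relying on whatever metal came with the membranes.

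Dithiothreitol cuts both ways as well. It can reduce menadione to the hydroquinone the enzyme uses, but it can also form adducts with it and drive redox cycling, especially at alkaline pH. Tris, if adjusted at room temperature, will drop about 0.3 pH units at 37 °C. With substrates being lost, product may well stop accumulating before three hours.

Would any of that make your number wrong? It would if you wanted an initial rate or UBIAD1's intrinsic metal dependence. But you want the three-hour yield from this batch, to predict the three-hour yield from the same batch under identical conditions. Those losses will occur in the preparation too, so they belong in the number.

That leaves miscounting the product. The deuterium label separates it from endogenous menaquinones, and a longer-chain product would have a different mass. The internal standard addresses extraction losses, while the control microsomes and zero-time blanks reveal host activity and background. A magnesium titration would tell you whether the yield could be improved, but you don't need that to budget this recipe.

I'd add the 10 mM MgCl₂ as planned, to reactions and controls alike, and budget from the measured yield.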